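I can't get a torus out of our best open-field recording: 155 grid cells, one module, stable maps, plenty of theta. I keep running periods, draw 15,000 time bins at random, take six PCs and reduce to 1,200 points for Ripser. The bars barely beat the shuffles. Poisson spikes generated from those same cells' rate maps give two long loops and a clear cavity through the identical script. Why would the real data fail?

My best bet is the random draw, which tends to hide the torus in recordings but favor it in Poisson cells. The likely reason is shared oscillations such as theta. Real patterns are most reliable at their peaks, while in troughs few cells fire and points fill the torus's holes. In Poisson cells, high activity mostly marks chance spikes. I'd check these in order:

1. Quiet bins are blurring the shape. Keep the 15,000 most active running bins, and use cosine distance with density-based downsampling. Do this for both datasets, expecting the real torus to sharpen and the Poisson one to weaken. Report both under both rules, over about 20 simulations and draws.
2. Theta is taking up PCs. Look for an 8 Hz peak in each score's spectrum. Widen the smoothing sigma from about 50 ms to 100 or 150 ms, and try eight to ten PCs in case torus dimensions were displaced.
3. Direction tuning adds structure that rate maps average away. Color the cloud by head direction, and drop conjunctive cells if it shows a gradient.
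4. Bursts create outliers. Take the square root of rates before z-scoring, and check whether a few cells dominate the loadings.

To test the cause, multiply your simulated rates by the real, normalized population rate at 10 ms resolution. If the simulated torus now fades under random sampling and returns in the most active bins, shared modulation is sufficient to explain the failure.

If nothing works, average real population vectors within 3 to 5 cm spatial bins, though that only tests the topology of the spatial code. Rerun the shuffles with whichever settings you adopt.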